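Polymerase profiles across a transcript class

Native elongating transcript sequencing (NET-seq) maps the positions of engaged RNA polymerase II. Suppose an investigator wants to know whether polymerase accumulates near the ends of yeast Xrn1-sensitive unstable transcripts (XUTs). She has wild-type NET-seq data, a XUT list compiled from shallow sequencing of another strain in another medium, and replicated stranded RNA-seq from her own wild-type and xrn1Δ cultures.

The analysis begins with the definition of the class. A XUT accumulates when Xrn1 is absent, and an entry listed elsewhere may not do so here. Averaging immediately would allow a few nonmembers with strong polymerase peaks to lend that feature to the whole class.

Normalise the RNA-seq per ten million mapped reads, average the replicates, and evaluate (xrn1Δ + 1)/(wild type + 1) at each nucleotide. Sustained elevation of about twofold is a starting criterion for confirmation. This threshold is borrowed from Rrp6-sensitive transcripts, so vary it. Unresponsive entries with ample reads are doubtful members, although they are not necessarily stable. Entries with few reads cannot be judged.

Next, plot NET-seq density separately for the whole list, the confirmed entries and the remainder, in unscaled 500 bp windows around each end. Add coding and stable noncoding transcripts for comparison. Only the confirmed profile describes XUTs, and a peak concentrated in the remainder should not be assigned to them. Check any surviving peak against neighbouring genes and library bias, and verify transcript ends independently, because uncertain boundaries can obscure a real peak.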